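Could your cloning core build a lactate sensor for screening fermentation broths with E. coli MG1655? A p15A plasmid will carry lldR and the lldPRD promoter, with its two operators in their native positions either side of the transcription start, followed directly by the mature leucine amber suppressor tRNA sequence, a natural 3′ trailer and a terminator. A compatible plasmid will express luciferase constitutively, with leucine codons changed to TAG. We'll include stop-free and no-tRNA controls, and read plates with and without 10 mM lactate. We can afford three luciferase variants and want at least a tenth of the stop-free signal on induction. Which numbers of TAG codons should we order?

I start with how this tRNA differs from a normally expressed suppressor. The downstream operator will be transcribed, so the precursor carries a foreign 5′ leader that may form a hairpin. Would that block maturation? RNase P removes many natural leaders, but that doesn't guarantee it will remove this one, and every variant depends on it. Reasoning stops there. What has been found experimentally is that the transcribed lactate operator can abolish a leucine suppressor's activity. I therefore expect luciferase near background with or without lactate, whichever TAG numbers you choose.

The evidence is narrow, covering one promoter and one tRNA, but those match your design. Why host processing falls short is unresolved, so my hairpin is only a guess. Inserting a native tRNA leader might help, but that is untested. Removing the operator would sacrifice repression. The remedy known to work is a hammerhead ribozyme.

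I would have the core insert one between the downstream operator and the tRNA, with its 5′ arm complementary to the tRNA's first several bases. It must cut immediately before the first tRNA nucleotide, leaving no spacer or scar. The trailer and terminator can stay.

Test this on a single-TAG luciferase, with and without lactate, beside a catalytically dead ribozyme version. Induced light from the active version alone would show that cleavage is what rescues it. Only then spend the remaining two orders on two and three TAGs, keeping the counts low because release factor 1 competes at each.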